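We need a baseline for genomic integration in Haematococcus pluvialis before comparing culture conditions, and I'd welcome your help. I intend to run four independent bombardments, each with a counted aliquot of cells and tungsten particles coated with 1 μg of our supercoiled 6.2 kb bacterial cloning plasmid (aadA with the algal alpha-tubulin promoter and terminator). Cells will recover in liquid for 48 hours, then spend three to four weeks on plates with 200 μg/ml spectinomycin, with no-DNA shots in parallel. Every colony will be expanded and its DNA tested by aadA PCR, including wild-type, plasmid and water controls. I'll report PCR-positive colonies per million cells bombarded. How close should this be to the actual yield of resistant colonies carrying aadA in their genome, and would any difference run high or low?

A bacterial cloning plasmid has no origin designed to replicate in the algal nucleus, so lasting inheritance of aadA normally requires integration. Free circles could survive the 48-hour recovery, but they are then degraded and diluted. Growing a colony from one cell and expanding it takes roughly 20 or more doublings, or about a millionfold dilution. To inflate your count, the plasmid would have to replicate and segregate for weeks, which there is no good reason to expect from this construct. Spontaneously resistant colonies will be PCR-negative, and the no-DNA shots will show how common they are.

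Your figure should therefore be close to the actual yield of resistant colonies carrying genomic aadA. Any difference is likely to be small and on the low side, from colonies lost during expansion or failed PCRs on poor extracts from these tough-walled cells. Check negative extracts with an endogenous gene, and use the mean and spread of the four bombardments as your baseline.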